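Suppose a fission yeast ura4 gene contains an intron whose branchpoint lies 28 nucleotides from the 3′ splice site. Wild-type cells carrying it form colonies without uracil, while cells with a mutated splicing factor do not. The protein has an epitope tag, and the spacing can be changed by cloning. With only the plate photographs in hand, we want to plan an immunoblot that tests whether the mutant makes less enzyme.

Let full-length protein be P = kf, where f is the spliced fraction and k represents expression. Growth requires P > G, whereas a measurable band requires P > D. Because a little enzyme sustains growth, D can lie well above G.

Plates separate the strains when P(mutant) < G < P(wild type). This says nothing about whether P(wild type) exceeds D. Reusing the plate construct can therefore produce two blank lanes.

A useful blot instead requires P(wild type) well above D, with P(mutant) clearly lower. Shortening the spacing generally raises f, but very efficient splicing can erase the strain difference. The best blot construct is thus intermediate, and both strains may exceed G.

Since these thresholds are unknown, find that construct experimentally. Compare spacings of 12, 16, 21 and 28 nucleotides, without creating a nearer acceptor, in both strains by growth, RT–PCR and blotting. Choose separately for each assay, retain the efficient construct as a detection control, and present the full series. One construct suffices only if it meets both conditions.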